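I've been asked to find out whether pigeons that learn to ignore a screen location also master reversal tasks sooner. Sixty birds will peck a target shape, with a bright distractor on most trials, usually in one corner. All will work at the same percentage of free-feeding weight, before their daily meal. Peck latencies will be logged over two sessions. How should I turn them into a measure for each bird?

Most people would worry about unequal hunger, but weight and feeding time are already standardised.

What bothers me is that the obvious measure, rare-corner minus frequent-corner latency, has two inputs. Whenever an incidental input varies, it can masquerade as the interesting one. I remember that consensus land cover scores mix vegetation with agreement between maps, so a plant growing where maps disagree can appear to avoid nearly every habitat.

My incidental input would be the distractor's pull on each bird. Strongly captured humans get larger suppression scores. If pigeons do too, I could report a link between two kinds of learning that really reflects distractibility.

I'll therefore use the distractor-free trials to measure capture, as rare-corner minus distractor-free latency. One hierarchical model of all three conditions and reversal performance should show whether suppression tracks capture, and whether the association survives adjustment. Since the human score's reliability can hang on a few individuals, I'll also plot session against session, flag bivariate outliers by a rule fixed now, and report reliability and correlations with and without those birds.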